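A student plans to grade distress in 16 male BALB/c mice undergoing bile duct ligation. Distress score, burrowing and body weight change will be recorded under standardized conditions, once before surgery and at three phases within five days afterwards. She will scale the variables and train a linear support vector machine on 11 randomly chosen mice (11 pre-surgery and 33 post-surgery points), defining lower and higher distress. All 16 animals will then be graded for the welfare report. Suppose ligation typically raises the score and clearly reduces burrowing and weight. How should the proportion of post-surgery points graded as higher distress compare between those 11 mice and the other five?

The two sets of mice share a strain, sex, operation and measurement schedule, and they are separated at random. The only systematic difference is that 11 helped to position the boundary, so their grades could be optimistic if the classifier learned their individual quirks.

That possibility deserves sizing, since the 44 training points come from only 11 animals. However, a linear classifier with three variables fits just three weights and an intercept, leaving little room to memorize individuals. Ligation also moves all three variables in consistent directions, with clear changes in two. A large gap between the sets would require many post-surgery points to lie close to a poorly determined boundary. With the stated effects, most should lie well beyond it, and only mildly affected or recovering animals should be sensitive to its exact position.

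The threefold excess of post-surgery training points could shift the boundary toward calling ambiguous observations higher distress. That shift applies to both sets, so it largely cancels in this comparison, and it should be small when the classes separate well. Cancellation does require the same scale, so the scaling derived from the training mice should be applied unchanged to the other five.

The proportion graded as higher distress should therefore be high and about the same in both sets, with at most a slight excess in the training mice. The other five contribute only 15 post-surgery points, so each changes their percentage by nearly seven points, and a difference of one or two classifications would be unremarkable. Grading all 16 for the welfare report is reasonable, provided that any claim about classifier accuracy rests on the five held-out mice and that higher distress is understood as relative to the pre-surgery state.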